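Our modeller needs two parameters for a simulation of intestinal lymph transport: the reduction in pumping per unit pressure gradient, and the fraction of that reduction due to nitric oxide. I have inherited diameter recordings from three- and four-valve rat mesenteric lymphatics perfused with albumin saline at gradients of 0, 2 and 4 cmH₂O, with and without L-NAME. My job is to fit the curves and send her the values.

Before fitting anything, I need to know whether these traces contain a response. Segments this long rarely show inhibition over this range, even when healthy. I would probably hand her a slope near zero and a nitric oxide fraction calculated from noise, and her model would then lack flow feedback.

The likely reason is low shear, since Q = ΔP/(pipette resistance + vessel resistance). That explanation is unconfirmed, but any slope against gradient will depend on our rig, and I must tell her so.

I will collect new recordings from unsupplemented two-valve segments, most of which respond. Each will get two minutes at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, then recovery, then a repeat after 20–30 minutes in 100 µM L-NAME. The fraction will be 1 − (inhibition with L-NAME/inhibition before it), using each run's own baseline.

Adding 1 mM luminal L-arginine would make most long segments respond, but that enhanced response cannot supply native parameters. Arginine also competes with L-NAME, so combining them could badly understate the nitric oxide fraction.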